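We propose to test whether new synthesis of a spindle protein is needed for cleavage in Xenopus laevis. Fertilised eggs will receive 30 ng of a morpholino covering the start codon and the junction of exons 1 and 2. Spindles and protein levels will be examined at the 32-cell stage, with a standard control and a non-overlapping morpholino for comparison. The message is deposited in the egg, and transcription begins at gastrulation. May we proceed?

The target straddles a join, which ordinarily raises the question of what the oligo does before that join is made. Roughly 12 bases paired beside a splice site can cause intron retention, probably by obstruction, and binding inside an internal exon can cause skipping. Either could pass for blocked translation unless checked by RT-PCR.

Both, however, require a transcript that still awaits splicing. This experiment ends hours before the gene is switched on, and the maternal message was spliced during oogenesis. A specific loss of protein can therefore be read as inhibition of translation. I recommend proceeding as written, with the blot and both comparison oligos, and without adding a splicing assay.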